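Someone preparing sequencing libraries would naturally assume that an enzyme which cuts free adapter in ligation buffer will also work in the finished ligation. USER II, however, cuts little of that product until it has been purified. Something carried over probably inhibits it, though the component is unknown.

In testing cat faeces for parasites, inhibitors accompany the DNA through automated extraction and delay PCR. A preliminary solvent wash helps, but some extracts remain inhibited. In both procedures, time must be allowed for separating the target from its surroundings.

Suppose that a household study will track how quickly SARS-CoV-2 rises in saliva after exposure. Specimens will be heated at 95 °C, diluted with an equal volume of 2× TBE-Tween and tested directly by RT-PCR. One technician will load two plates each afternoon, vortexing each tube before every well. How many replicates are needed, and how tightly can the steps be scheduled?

The plan repeatedly samples a crude mixture. Replication averages random error, but suppression by the mixture's own ingredients pushes every replicate downward. The saliva corresponds to the unpurified ligation or faecal extract, with its particles as the probable inhibitor. Three wells could agree on a false negative, making shedding appear to begin late.

Handling must therefore be fixed before replicates are counted. No solvent or column is needed at first. Schedule at least five minutes of upright standing after the last mixing, and draw every 5 µL replicate from the supernatant. A disturbed tube must settle again. Because the benefit varies between laboratories, pilot both handlings on a few dozen individual negative salivas, spiked at about a million inactivated viral copies per mL, and choose the replicate number from the scatter. Finally, reserve time for spiked aliquots and extraction of doubtful negatives, since some settled specimens lose viral signal while RNase P amplifies normally.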